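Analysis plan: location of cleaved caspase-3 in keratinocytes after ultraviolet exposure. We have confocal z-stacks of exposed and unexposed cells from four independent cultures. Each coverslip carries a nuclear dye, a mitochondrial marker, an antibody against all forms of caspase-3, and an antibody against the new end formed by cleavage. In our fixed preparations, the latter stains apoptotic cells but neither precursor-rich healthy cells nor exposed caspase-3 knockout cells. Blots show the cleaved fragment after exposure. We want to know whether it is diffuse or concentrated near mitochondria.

We will read the location of cleaved caspase-3 directly from the cleaved-end channel.

Locating a processed protein needs an extra control when its identity rests on a missing signal, as when a structure stains for total protein but not for the precursor. Folding or a binding partner can hide the precursor epitope in fixed cells, making intact protein look cleaved. Here, the identification rests on a positive signal from an antibody already validated under our staining conditions. Nothing is inferred by subtraction, so ordinary localization analysis is appropriate.

1. Confirm that acquisition settings match between conditions, and exclude saturated stacks. Code the filenames so that the analyst does not know the treatment.
2. Apply the same background correction throughout. Outline each cell and its nucleus, and record fragmented cells separately.
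3. Set the threshold for cleaved-end staining from the existing negative controls, and calculate the fraction of positive cells in each culture.
4. For positive cells, sum the z-stack and measure mean nuclear and cytoplasmic intensity. Describe how uneven the cytoplasmic signal is with its coefficient of variation, 100 × standard deviation / mean pixel intensity.
5. Calculate Pearson's correlation between the cleaved-end and mitochondrial channels within the three-dimensional cytoplasm. Inspect rounded cells carefully, because shrinkage crowds unrelated signals together.
6. Average the measurements within each culture, and report the four culture means and their spread.

Uneven staining that follows the mitochondrial marker will be reported as cleaved caspase-3 concentrated at or near mitochondria, within the resolution of the microscope. Even staining with little relation to the marker will be reported as diffuse. The total channel will provide context on overall caspase-3 distribution.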